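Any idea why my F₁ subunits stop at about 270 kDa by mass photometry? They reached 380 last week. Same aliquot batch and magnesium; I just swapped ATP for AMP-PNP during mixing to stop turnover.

The AMP-PNP swap is the likeliest cause. The missing 110 kDa is about one αβ pair, so you probably have α₂β₂γε, although mass alone cannot establish the composition. Nucleotide binding stabilises the αβ interfaces, and adding the third pair seems especially sensitive to an imperfect ATP mimic. It doesn't necessarily mean that assembly requires hydrolysis, since ADP or ATPγS can give complete rings where AMP-PNP fails. This may not hold for every F₁, so check yours as below.

To avoid turnover, try assembling with 2 mM each of ADP and magnesium chloride. ATPγS is another option, though it may be slowly hydrolysed.

If you need AMP-PNP bound, I'd assemble with MgATP exactly as last week, confirm the 380 kDa peak, then spin desalt into 1 to 2 mM AMP-PNP with magnesium in excess. Some tightly bound ATP or ADP may remain, which matters if you need defined occupancy.

It is also possible that the complex forms in AMP-PNP but falls apart on dilution to nanomolar concentrations. Keep nucleotide and magnesium in the measurement drop and record immediately. Less likely, the AMP-PNP stock is degraded or acidic, so use a fresh, neutralised aliquot.

To distinguish these, compare ATP, ADP, ATPγS, fresh AMP-PNP, and ATP followed by AMP-PNP, measuring each immediately and five minutes after dilution. If AMP-PNP gives 380 only when added after ATP, the problem is probably assembly. If 380 gives way to 270 with time, it is dissociation, and SEC-MALS at micromolar concentration will be a better readout. If even ATP gives 270, check the calibration and thaw fresh subunits.

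Should none of these routes work, assemble in ATP and add about 1 mM azide, provided an ADP-inhibited state suits your experiment.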